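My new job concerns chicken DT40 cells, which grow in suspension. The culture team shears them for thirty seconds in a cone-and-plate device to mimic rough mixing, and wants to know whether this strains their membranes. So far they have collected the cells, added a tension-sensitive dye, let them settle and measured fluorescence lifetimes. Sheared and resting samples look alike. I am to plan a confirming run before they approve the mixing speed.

Staining and settling take far longer than a membrane may need to relax, so those readings could describe recovered cells. I need to stop the clock at the device. Flipper-TR lifetime differences can survive paraformaldehyde if the cells are stained alive and fixed while perturbed, with stretched cells still reading higher.

I will load the cells with 1 µM Flipper-TR for 40 minutes at 37 °C before shearing, and have fixative waiting beside the cone. One aliquot gets fixed unsheared, one the moment rotation stops, and one after ten minutes of rest. The delay for that second tube matters most, so I will rehearse the transfer and time it. A time course can refine the rest period later.

I also need proof that my handling preserves a signal. More stained cells will go into full-strength and half-strength PBS, about 274 and 137 mOsm. I will fix the latter while they are still swollen, keeping each buffer's strength unchanged.

Every tube gets 4% paraformaldehyde for 15 minutes at room temperature and two rinses. Then I can settle the cells on poly-L-lysine glass and image their equators at a consistent interval after fixation. For each membrane I will fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and keep the lifetime carrying most photons, normally the longer. I will also look through the maps for patches that an average would hide.

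Swollen cells should read above isotonic cells, and rested cells should approach baseline. If the osmotic pair overlaps, a flat shear result cannot justify the mixing speed, and I must fix sooner or find a way to image live.

Support for this approach comes from a single cancer line, so that control is my test of whether it works in chicken cells. I will report only relative shifts among identically fixed groups, remembering that lipid composition also affects lifetime and that live calibrations cannot give me absolute tension.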